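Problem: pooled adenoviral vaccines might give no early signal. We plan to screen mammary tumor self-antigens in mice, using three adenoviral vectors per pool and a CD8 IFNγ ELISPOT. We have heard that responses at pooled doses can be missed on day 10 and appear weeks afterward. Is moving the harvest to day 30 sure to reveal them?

No, it is not guaranteed in your system. The late rise is established for one antigen, Lcn2, delivered by VSV-IFNβ to C57BL/6 mice and measured against liver tumor cells. There, the response develops over weeks, and about a third of the full dose initially leaves it too small to detect. Even in that setting, day 30 is not necessarily the maximum.

To check your own vector and model, give a candidate by itself at the dose it would have in the pool. Give other mice a matched irrelevant vector. Harvest both groups 10 and 30 days after the last dose, and test purified CD8 cells for 48 hours against candidate peptides and mammary tumor cells. Include unstimulated wells and an unrelated tumor line, and compare background-subtracted counts within each date.

A tumor-cell response that clearly beats the control on day 10 justifies early harvests for that candidate. Otherwise, use about day 30 as the working decision date, and remove no antigen until it has also been tested individually at full dose.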